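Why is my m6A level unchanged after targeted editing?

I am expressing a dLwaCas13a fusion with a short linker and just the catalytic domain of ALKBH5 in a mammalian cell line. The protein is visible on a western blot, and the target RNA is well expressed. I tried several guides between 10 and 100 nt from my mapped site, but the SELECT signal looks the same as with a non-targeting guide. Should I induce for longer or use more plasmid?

Change the guides before you change the dose. None of yours includes the methylated A, and this editor appears to need it inside the guide-bound stretch. Even a near miss of a few bases can give nothing.

That is surprising for an enzyme that prefers unpaired RNA, and nobody knows how it gets at the covered base. Full-length ALKBH5 on dCas13b can work from a distance, but you cannot assume that reach for your construct.

Copy out the 14 bases before the A, the A itself and the 13 after it. Check that this 28-mer is unique, then reverse-complement it to get your spacer. Make one or two more, shifted slightly but still spanning the A. The rule comes from very few sites, so run an old guide alongside them for comparison.

Repeat SELECT about a day after induction. Work out 2^(−ΔΔCt), using an unmethylated position on the same RNA and uninduced cells as references. Successful editing makes the product go up, though removal will be incomplete. Confirm that the increase disappears with the inactive H204A fusion.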